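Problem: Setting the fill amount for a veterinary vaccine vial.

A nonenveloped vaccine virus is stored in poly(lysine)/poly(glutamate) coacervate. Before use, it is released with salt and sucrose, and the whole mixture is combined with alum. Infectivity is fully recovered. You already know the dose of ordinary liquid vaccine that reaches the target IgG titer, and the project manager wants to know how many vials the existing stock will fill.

Action: Do not divide the stock by the established dose yet. Expect that dose to raise less IgG after coacervate storage, even without heat exposure. Both polypeptides enter the syringe, where they may cover antibody epitopes or compete for alum while leaving infectivity intact. Allow no dose saving for poly(lysine) as an adjuvant.

Base the fill on an unheated immunization pilot:

1. At matched antigen and alum doses, compare virus in buffer, virus in release solution, virus in release solution with polypeptides, and coacervate-derived virus. Include polypeptides alone.
2. Titrate sera against native virus. Divide the coacervate group's geometric mean titer by the buffer group's, and calculate a confidence interval.
3. Keep the established dose only if the lower bound exceeds a margin chosen beforehand.
4. Otherwise, try removing the polypeptides before adding alum, or test a dose range. Confirm either change by antibody response before counting vials.

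The evidence for this shortfall is narrow and its mechanism is unproven. It supplies no standard overfill factor and does not establish reduced protection.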